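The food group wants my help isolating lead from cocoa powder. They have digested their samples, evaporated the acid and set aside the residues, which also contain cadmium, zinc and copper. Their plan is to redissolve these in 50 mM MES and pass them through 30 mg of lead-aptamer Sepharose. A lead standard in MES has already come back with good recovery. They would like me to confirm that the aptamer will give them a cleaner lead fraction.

A recovery like theirs arises from two sources, the folded aptamer and nonspecific sites on the DNA and beads. In MES, those other sites hold divalent metals freely, so cadmium can accompany lead.

I will therefore redissolve the residues in 5 mM MgCl₂ and confirm pH 6.0, as leftover acid could shift it. Using solutions at 4 °C, I will condition with 5 mL of that medium, load 1 mL and wash with another 5 mL. Three 250 µL portions of room-temperature 1 mM EDTA at pH 6.0, each left for seven minutes, will release the lead.

A poly-T cartridge gets identical treatment, and I will measure the metals in all fractions. With standards, I want about four fifths of the lead back from the aptamer, about a tenth from poly-T, and little cadmium or zinc.

I cannot assume that cocoa will behave likewise, because its own salts alter the medium. I will repeat both checks with spiked digest, and warn the group that copper will stay with the lead.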